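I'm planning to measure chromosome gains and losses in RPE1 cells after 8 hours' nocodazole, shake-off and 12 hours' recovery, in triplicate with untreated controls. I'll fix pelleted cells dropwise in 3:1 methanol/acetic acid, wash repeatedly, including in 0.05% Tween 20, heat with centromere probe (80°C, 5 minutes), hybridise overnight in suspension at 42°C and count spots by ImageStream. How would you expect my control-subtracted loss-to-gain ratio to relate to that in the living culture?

Let's start with the living culture. When a chromatid goes to the wrong daughter, we get one loss and one gain, so counting whole cells we expect roughly 1:1. Twelve hours leaves little time for selection. But nocodazole washout produces many lagging chromatids, and these often end up in micronuclei, separate from the main nucleus.

Now we follow those cells through the preparation. Methanol/acetic acid disrupts membranes and extracts much of the cytoplasm, and we then pellet, wash in detergent and heat. On a slide, a micronucleus can stay beside its nucleus. In suspension, little holds them together, so we should expect many micronuclei to be washed away or gated out as debris.

If the micronucleus was in the correct daughter, a cell with two copies now reads as a loss. If it was in the wrong daughter, a cell with three copies reads as normal, while its sister still reads as a loss. For illustration, take ten ordinary missegregations and twenty micronucleating divisions, half in each direction. We really have twenty losses and twenty gains, but without micronuclei we count thirty and ten. Untreated cells have few micronuclei, so subtracting them cannot fix this.

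We also have spots overlapping in projection. Subtraction removes most of the resulting false monosomy, although three spots merge more often than two. With a rough 10 percent overlap per pair, that raises the ratio by only about 15 percent.

So we should expect your measured ratio to exceed the living culture's, plausibly by twofold or more, with the excess depending on how often that chromosome enters micronuclei. We would mostly be measuring the contents of main nuclei. To get the whole-cell ratio, we should run FISH on a parallel sample fixed in place on coverslips, count micronuclear signals with their parent cell, and compare micronucleus frequency before and after the suspension procedure.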